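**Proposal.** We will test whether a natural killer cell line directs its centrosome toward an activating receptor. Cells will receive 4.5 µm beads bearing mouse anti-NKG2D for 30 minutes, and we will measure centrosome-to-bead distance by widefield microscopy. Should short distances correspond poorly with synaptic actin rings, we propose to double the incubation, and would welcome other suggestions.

**Review.** Both readouts presume that the particle still marks a surface contact. A particle that has been ingested marks no such thing, yet lies among the organelles and readily scores as close.

Beads inside your cells could therefore give short distances without rings, which you might misread as polarization without a mature synapse. Waiting longer could worsen this. Jurkat cells can efficiently engulf anti-CD3 beads, so their polarization is best measured on a flat surface. Whether your line behaves similarly needs testing.

Keep the original timing, and stain fixed, unpermeabilized samples with fluorescent anti-mouse IgG, which should leave enclosed beads unlabeled. Add confocal z-stacks of cortical actin, and report the fraction engulfed or deeply wrapped. If it is small, score confirmed external beads only. If it is large, present the antibody on glass and score centrosomes that lie centered at that surface.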